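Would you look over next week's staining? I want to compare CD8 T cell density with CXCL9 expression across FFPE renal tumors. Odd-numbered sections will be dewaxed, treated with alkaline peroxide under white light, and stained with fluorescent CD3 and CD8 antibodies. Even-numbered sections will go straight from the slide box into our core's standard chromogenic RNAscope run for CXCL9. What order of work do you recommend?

Use the order you describe. I would move the bleach if probes were going onto those same slides, because RNAscope stains less well after an early bleach, although that hasn't been rigorously documented. Your probes go only on the even-numbered sections, which skip that treatment entirely.

Bleach the odd-numbered sections before adding anything fluorescent, rinse well, and complete your usual antibody protocol. Send the others to the core with the normal positive and negative control probes. Then compare T cell density with CXCL9 signal tumor by tumor.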